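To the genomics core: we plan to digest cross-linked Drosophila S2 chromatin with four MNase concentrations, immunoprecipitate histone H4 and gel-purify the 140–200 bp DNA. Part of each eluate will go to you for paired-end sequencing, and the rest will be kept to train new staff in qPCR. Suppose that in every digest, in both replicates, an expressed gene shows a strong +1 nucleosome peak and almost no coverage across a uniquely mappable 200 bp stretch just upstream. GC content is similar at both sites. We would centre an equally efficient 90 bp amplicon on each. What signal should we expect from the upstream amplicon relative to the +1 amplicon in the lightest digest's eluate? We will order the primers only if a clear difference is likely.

The first thing to settle is what is in the tube. As you describe it, the DNA is immunoprecipitated and gel-purified, and that eluate is then divided. The trainees will therefore amplify the same population of 140 to 200 bp fragments that we sequence.

A light digest does leave long fragments that can span a nucleosome-free stretch and be pulled down through a neighbouring nucleosome. Those could give substantial upstream signal in material taken before the gel, but your size selection should remove nearly all of them. Light digestion can also preserve a fragile nucleosome at a promoter. If one contributed much DNA of this size, however, it would appear in that digest's reads, and you specify almost no coverage in every digest and both replicates.

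Could sequencing be missing molecules that qPCR would find? The stretch is uniquely mappable, so alignment is an unlikely explanation, and similar GC content argues against a large library amplification bias. MNase sequence preference may help create the gap, but DNA that has been digested away is missing from both assays. That affects the biological interpretation without changing this forecast.

The geometry also favours a difference. A template must contain the whole 90 bp amplicon, which sits about 55 bp inside each edge of the gap. Flanking fragments that merely protrude into the gap will not amplify, while most fragments from a well-positioned +1 nucleosome will contain its central 90 bp. With equal efficiencies, the signals should follow the numbers of those intact templates.

I would expect the upstream amplicon to give a small fraction of the +1 signal, probably a tenth or less, which means crossing threshold at least three to four cycles later. Go ahead and order the primers. Include a no-template control, because primer dimers or contamination could make a very weak upstream signal look larger, and make sure the training aliquot is the one taken after the gel. I am very confident of the direction and that the difference will be clear, but less sure of its exact size, since trace background will set the floor.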